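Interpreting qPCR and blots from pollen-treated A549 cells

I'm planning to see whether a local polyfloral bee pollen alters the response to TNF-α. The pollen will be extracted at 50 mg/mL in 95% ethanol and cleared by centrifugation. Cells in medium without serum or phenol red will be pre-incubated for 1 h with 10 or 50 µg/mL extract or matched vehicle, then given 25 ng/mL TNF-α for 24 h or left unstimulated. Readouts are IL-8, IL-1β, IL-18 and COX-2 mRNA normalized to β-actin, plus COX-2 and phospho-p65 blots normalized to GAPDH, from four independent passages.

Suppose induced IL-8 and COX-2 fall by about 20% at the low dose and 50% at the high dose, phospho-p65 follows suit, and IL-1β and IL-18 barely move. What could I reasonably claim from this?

Starting from the pollen, ethanol takes up phenolics and some lipids, while most protein, polysaccharide and wall material stays in the pellet. Your result therefore belongs to the soluble fraction. Unless you dry and weigh it, the doses are starting-pollen equivalents. The top dose carries only about 0.1% ethanol, which your vehicle covers, and any loss to precipitation or plastic would understate potency.

In the well, the main alternative is toxicity over 24 hours without serum. Simple cell loss is largely corrected by normalization, and selectively halving two transcripts would take substantial stress. That seems unlikely at these doses, but check cell counts and raw β-actin Cq values.

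At the readout, lower phospho-p65 relative to GAPDH could reflect less p65 or less phosphorylation, so add total p65. Flat IL-18 is unsurprising because it is largely constitutive, and IL-1β is informative only if TNF-α clearly induced it. Neither transcript measures inflammasome activity.

With viability intact, you can claim that this ethanolic extract dose-dependently attenuates TNF-α-induced IL-8 mRNA and COX-2 expression in A549 cells, consistent with reduced NF-κB signalling. That doesn't establish a molecular target or a benefit from eating pollen. An IL-8 ELISA and a 15–30 minute phospho-p65 measurement would be the most useful additions.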